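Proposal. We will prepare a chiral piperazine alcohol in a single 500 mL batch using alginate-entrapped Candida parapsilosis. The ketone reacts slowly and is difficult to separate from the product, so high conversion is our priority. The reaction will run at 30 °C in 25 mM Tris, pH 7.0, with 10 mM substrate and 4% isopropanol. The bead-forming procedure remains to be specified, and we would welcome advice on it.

Review. The unspecified step determines what the catalyst will be steeped in and surrounded by. It is tempting to settle such matters on convenience or gentleness, but a reagent that builds a matrix may also govern the rate of reaction within it. The mildest option need not be the most productive.

Here convention would select calcium and rule out zinc as harmful to cells. That could leave more ketone in the product, forcing the very separation the authors hope to avoid. Viability may matter little anyway, since one reductase can both reduce the ketone and regenerate NADH from isopropanol.

I recommend starting with zinc. In this yeast, freshly made zinc beads can give substantially higher conversion of slow piperazine ketones, although the mechanism is unsettled. They lose activity sooner when recycled, which is irrelevant to one batch.

The authors should combine 0.8 g alginate in 40 mL water with 4 g lyophilized cells in 20 mL, and form 1.5–2 mm beads in chilled 2% w/v zinc chloride. A 12-hour cure and three Tris washes should follow. They should pilot these against matched calcium beads at 0.3 g per mL, sampling their own ketone at 2, 4, 8 and 24 hours, and verify enantiomeric excess before making fresh beads for the full batch.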